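When is a list of rare findings mostly a list of errors? Consider virus sequenced from the artificial blood fed to mosquitoes. A small share of its RNA bases may be altered, probably by oxidation. Because so many bases are read, these can supply more apparent variants than the virus really has.

Or consider a family of malaria parasite genes, few of which are essential. Attempts to disrupt dispensable genes sometimes fail anyway. Label every failure "essential", and technical accidents may make up most of the list. Both analyses draw a few mistakes from a very common class into a scarce one.

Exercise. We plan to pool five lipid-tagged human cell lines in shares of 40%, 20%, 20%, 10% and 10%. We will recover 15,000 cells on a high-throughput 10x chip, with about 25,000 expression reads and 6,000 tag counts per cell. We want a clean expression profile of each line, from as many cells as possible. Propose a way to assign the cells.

Solution. Assignment means picking a scarce class out of a common one, so even infrequent misclassification can inflate it. Singlets correspond to the unmutated bases and dispensable genes, and a false second tag to the damage or failed disruption. The result would be surplus doublet calls and lost cells.

Which callers are vulnerable has to be learned separately. HTODemux and GMM-Demux can deteriorate, rather than level off, as depth reaches thousands of counts, probably because they judge each tag alone and begin accepting contamination. Above about 100 counts, choose CellBouncer's demux_tags or deMULTIplex2.

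Next, work out what the caller should find. At 0.4% per 1,000 cells, the total doublet rate D is 6%. The visible fraction is D × (1 − Σp²), where p is each line's share. Here Σp² is 0.26, giving about 4.4%.

Run both callers at full depth and on reads downsampled to between 0.1% and 50%. A fraction rising past 4.4% with depth indicates overcalling. Don't simply pick whichever tool reports the fewest doublets, since hashSolo and loosened hashedDrops can miss real ones, while default hashedDrops can withhold good cells. Accept a result with doublets near expectation and few cells unassigned.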